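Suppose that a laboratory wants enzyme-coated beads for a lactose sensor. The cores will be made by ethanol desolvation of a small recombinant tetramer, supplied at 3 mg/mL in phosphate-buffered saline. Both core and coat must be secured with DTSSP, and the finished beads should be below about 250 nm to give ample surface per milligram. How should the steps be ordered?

Two structures need fixing, and one of them has to grow from solution first. A reagent that secures a finished object may behave differently around an unfinished one, where it can also weld neighbouring pieces into a bigger whole.

It would seem natural to fix the cores as they appear and attach the enzyme later. Yet for this kind of tetramer, the more DTSSP there is during desolvation, the larger the cores become, probably because crowded clusters are linked. Larger cores offer less surface for the same mass, leaving less room for enzyme.

The smallest cores are made without crosslinker and fixed once back in water. Stir 1 mL of tetramer at 600 rpm while adding 4 mL of ethanol over four minutes. Centrifuge at 15,000 × g for 15 minutes. Sonicate the pellet into 1 mL of amine-free buffer containing about 3 mg/mL enzyme, then add DTSSP to 5 mM, so that one reaction secures both layers. After an hour at 4 °C, quench with 30 mM Tris, pellet at 20,000 × g for 30 minutes, and resuspend. Coated particles of roughly 200–230 nm are a reasonable expectation, to be confirmed for this enzyme.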